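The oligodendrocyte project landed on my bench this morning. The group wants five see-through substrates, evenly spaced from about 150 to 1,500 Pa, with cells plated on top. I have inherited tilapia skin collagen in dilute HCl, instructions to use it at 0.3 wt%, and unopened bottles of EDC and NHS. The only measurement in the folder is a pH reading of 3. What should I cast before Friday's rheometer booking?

My reflex would be to use half as much NHS as EDC and double upward from a few millimolar. Both habits would fail me here. At a ratio of 0.5, stiffness stops following dose linearly, and anything up to 10 mM EDC is too little for a sound gel. Dropping NHS altogether would leave me around 500 Pa at the top dose. I will lock the molar ratio at 0.1.

That makes my five final EDC/NHS pairs 22/2.2, 37/3.7, 53/5.3, 77/7.7 and 100/10 mM. Going higher would not soften anything, but it would only take me onto a plateau.

I must also leave the neutralizing buffer on the shelf, or I will encourage fibrils and lose clarity. I will make up the crosslinkers with equal NaCl throughout, combine them with ice-cold collagen, shake, spin cold and pour promptly. After a night at 25 °C, the dishes get six PBS washes of 40 minutes.

These doses may not transfer exactly to our lot. I will cast on Thursday, read G′ at 37 °C on Friday, and adjust between adjacent doses.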